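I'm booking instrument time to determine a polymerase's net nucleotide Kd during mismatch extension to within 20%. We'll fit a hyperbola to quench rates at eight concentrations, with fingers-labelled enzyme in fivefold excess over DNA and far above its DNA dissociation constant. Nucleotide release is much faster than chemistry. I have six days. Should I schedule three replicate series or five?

The usual worry would be that enzyme recycling limits the rates, but your saturating excess of enzyme ensures a single turnover. What concerns me is that every replicate will pass through the same untested model. When a model lacks a contribution, its remaining terms stretch to cover it, often with no visible misfit. Leave gas combustion out of an air pollution analysis and the estimate for garbage burning can swell while the fit barely changes, probably because garbage inherits their shared chemical markers.

Your missing contribution could be a second, weakly bound nucleotide that accelerates incorporation, with the midpoint stretching to cover it. That explanation is tentative, and the evidence comes from one system, but the midpoint can be about four to thirteen times the net Kd even with rapid release. Five series could agree beautifully on an affinity that is far too weak.

Run three, and give the remaining days to measuring binding independently. Book an equilibrium fluorescence titration with a dideoxy primer, then stopped-flow series with dideoxy and normal primers, from tens of micromolar to several millimolar at constant free magnesium. Leave time to fit these globally with the quench data, and report the net Kd and rate midpoint separately.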